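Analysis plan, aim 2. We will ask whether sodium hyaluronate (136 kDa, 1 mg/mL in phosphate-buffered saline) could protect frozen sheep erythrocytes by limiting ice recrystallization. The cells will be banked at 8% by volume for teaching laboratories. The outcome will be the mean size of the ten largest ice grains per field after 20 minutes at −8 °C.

The customary contrast, additive versus buffer, omits the cells and so misses inhibition that requires them. Hyaluronate and sheep erythrocytes together reduce grain size by around 40%, while neither does so noticeably alone.

Our primary contrast will therefore be hyaluronate plus cells versus buffer plus cells, at banking dose and density. The cell-free pair will run alongside, with three independent replicates per group. Negative results will count only if a known inhibitor works with and without cells. A reduction in either contrast will keep inhibition as a candidate. If both are negative, we will prioritize other mechanisms.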